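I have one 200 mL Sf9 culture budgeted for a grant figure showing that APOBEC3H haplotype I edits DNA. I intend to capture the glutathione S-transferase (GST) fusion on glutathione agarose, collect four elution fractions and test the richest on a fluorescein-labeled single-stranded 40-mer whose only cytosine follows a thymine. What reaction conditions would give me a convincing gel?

Make the figure with enzyme that is still on the agarose. GST-tagged haplotype I from Sf9 cells edits DNA while bound, yet its eluate shows no detectable activity. Your richest fraction would therefore make a working enzyme look dead. Why this happens is unresolved.

Wash the loaded agarose and suspend it at 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Give it two hours with your 40-mer at 100 nM. A reasonable first attempt is 18 µL of suspension plus 2 µL of 1 µM DNA at 37°C. Follow with uracil DNA glycosylase and then mild alkali, which break the strand wherever cytosine became uracil, and look for a shorter band on a denaturing gel.

Reserve some cells for the inactive E56A mutant, whose beads will expose contaminating activity. Add a lane of uracil-containing DNA to show that cleavage works. Since the bound enzyme weakens during storage at 4°C, start the reactions on the day you purify.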